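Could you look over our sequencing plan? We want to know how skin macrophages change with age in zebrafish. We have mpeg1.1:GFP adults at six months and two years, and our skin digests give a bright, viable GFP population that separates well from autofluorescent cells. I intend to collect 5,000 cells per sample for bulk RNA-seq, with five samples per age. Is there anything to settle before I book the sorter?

Establish which cells you are collecting. Even in five-day larvae, this reporter captures metaphocytes, dendritic-like cells, NK-like cells and neutrophils. They transcribe *mpeg1.1* themselves, so GFP and autofluorescence gates retain them, and changing proportions could resemble macrophage aging.

Add a red *mfap4* reporter and collect double-positive cells. This needs validation in adult skin. At both ages, confirm by qPCR that *epcam*, *flt3*, *eomesa* and *mpx* fall relative to total GFP cells, then count remaining contaminants by in situ hybridization. If crossing takes too long, sequence single cells and sum macrophage counts per replicate.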